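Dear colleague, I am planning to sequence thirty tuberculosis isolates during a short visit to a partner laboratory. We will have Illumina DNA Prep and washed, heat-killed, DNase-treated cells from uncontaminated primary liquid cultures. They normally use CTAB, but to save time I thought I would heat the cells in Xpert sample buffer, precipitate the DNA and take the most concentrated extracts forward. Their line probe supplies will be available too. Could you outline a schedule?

Change the lysis first. Heated Xpert buffer extracts fail library preparation even when concentrated, and precipitation won't save them. Use the line probe kit, GenoLyse, then ethanol precipitation and bead clean-up. Though alkaline, it gives mapping close to CTAB without overnight steps.

That rests on little evidence, so begin by running both methods on a few split cultures, one low-yield. Check for the 615 bp pncA product, troubleshooting if it's missing. A band alone proves too little, so sequence those extracts. Process the remainder with GenoLyse if mapping and depth per read are comparable or better.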